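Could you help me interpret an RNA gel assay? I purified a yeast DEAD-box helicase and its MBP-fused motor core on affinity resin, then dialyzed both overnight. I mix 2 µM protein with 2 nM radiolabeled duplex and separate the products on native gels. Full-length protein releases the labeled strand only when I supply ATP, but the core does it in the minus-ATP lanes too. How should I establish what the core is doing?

First find out whether the core brought its own ATP. A truncated motor can apparently retain nucleotide through purification and overnight dialysis even when its parent does not, so your full-length lanes cannot settle this. With your thousandfold enzyme excess, even partial occupancy would supply many nucleotides per duplex.

1. Measure A260/A280 for both proteins, blanking with their dialysis buffer. Clean protein reads about 0.6. A value near 1 suggests nucleotide or nucleic acid.

2. Estimate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is the ratio and ε is the molar extinction coefficient at 280 nm, including MBP. This attributes all excess absorbance to adenine nucleotide.

3. Reserve some core and dialyze the rest against fresh buffer until the ratio levels off near 0.6. Confirm by SDS-PAGE that the protein is still present and intact. If the ratio stays high, test for nucleic acid.

4. Run the decisive gel with original and redialyzed core at equal concentrations, each with and without ATP. If strand release disappears after dialysis and ATP restores it, carryover is supported. Failure under both conditions suggests damaged protein.

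5. Purify a Walker A lysine-to-alanine version of the same fusion identically. An inactive mutant argues against a contaminating enzyme.

6. If activity survives depletion or mutation, look for ribonuclease on a denaturing gel and test for passive melting through single-strand binding.

For now, write that the core "unwound RNA without added ATP." If dependence returns, describe that as consistent with co-purified nucleotide. Evidence for such retention is indirect and covers very few proteins, so step 4 must decide for yours. Identifying the bound material, or showing that it is entirely gone, would take chromatography or mass spectrometry of a denatured extract.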